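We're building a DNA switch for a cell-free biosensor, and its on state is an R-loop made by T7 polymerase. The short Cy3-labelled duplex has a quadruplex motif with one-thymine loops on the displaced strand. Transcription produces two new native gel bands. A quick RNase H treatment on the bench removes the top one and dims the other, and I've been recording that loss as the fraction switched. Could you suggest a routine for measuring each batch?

Your switch may work better than you think. With loops that tight, the quadruplex can let genuine R-loops survive a quick digest.

First, qualify the bands. Substituting ITP and GMP for GTP should suppress both, and 7-deaza-GTP and GMP should suppress the top one alone. DNA folded into a quadruplex without transcription should travel well ahead of either.

Then score every batch without enzyme, at a fixed transcription time: fraction switched = both new bands / whole-lane Cy3 signal.

Finally, since not every lab sees resistance, track how your enzyme clears the bands over time at 25 and 37 °C.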